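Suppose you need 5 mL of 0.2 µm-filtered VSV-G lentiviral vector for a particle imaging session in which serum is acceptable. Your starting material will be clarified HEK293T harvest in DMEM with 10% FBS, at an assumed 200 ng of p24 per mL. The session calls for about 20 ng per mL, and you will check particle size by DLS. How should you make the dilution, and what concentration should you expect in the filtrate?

Most people would dilute tenfold in PBS, filter, and expect 20 ng/mL. They would get nearer 10, because the vector forms clusters of about 400-500 nm and the filter takes roughly half the p24.

The remedy follows from the balance of serum protein and virus. Your harvest contains 100 µL of FBS per 200 ng of p24, or 0.5 µL/ng, and is clustered. Plain dilution leaves that ratio unchanged. A twofold dilution held at 10% FBS gives 1 µL/ng and only reduces the large peak. A tenfold dilution held at 10% gives 5 µL/ng and essentially removes it. These ratios describe your example and are not universal thresholds.

For 5 mL you need 0.50 mL of FBS, of which 0.50 mL of harvest supplies 0.05 mL. So combine that harvest with 0.45 mL of FBS and 4.05 mL of calcium-free PBS, keeping the pH below 7.4.

Size an unfiltered, PBS-only dilution to record the original state. Filter the serum mixture promptly, comparing p24 and blank-subtracted scattering before and after, in the same diluent and at fixed settings. If both hold up, use the filtrate for imaging at its measured concentration.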